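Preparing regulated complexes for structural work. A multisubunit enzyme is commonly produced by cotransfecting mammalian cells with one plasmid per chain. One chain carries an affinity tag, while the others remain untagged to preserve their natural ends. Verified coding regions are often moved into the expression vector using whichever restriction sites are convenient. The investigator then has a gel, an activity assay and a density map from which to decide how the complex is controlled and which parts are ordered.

A correct coding region does not guarantee a complete protein. Bases transferred ahead of it may favor initiation at an early internal methionine. The shortened chain can become the main product, assemble and yield a good map despite having lost its regulatory function. Its absent residues are then easily mistaken for mobile ones.

Remove inherited upstream bases routinely, by choosing another site or by amplifying with a primer limited to a clamp, cloning site, Kozak element and coding start. Many leaders are harmless and the mechanism is not established, but the precaution is cheap. Preserve the second residue, since changing it can itself impair regulation, and avoid N-terminal tags.

Next, build a control beginning at the internal methionine, and sequence both plasmids from promoter through downstream junction. Allowing 0.11 kDa per deleted residue, choose a gel that separates the products. Expect a single band above the control, and settle doubts by N-terminal sequencing. Finally, compare specific activity and ligand response with the control and the enzyme alone. If neither differs from your complex, investigate the construct before interpreting the results.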